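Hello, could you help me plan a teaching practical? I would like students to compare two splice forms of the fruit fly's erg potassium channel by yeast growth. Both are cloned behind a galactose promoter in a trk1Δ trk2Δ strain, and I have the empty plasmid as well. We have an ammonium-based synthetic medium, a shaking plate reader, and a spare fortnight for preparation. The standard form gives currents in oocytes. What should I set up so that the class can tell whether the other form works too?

Most people would begin with 1 mM KCl or less, reasoning that harsher selection gives a cleaner answer. That suits efficient uptake proteins, but it could leave your class with nothing but flat lines. The human relative, hERG, fails there and rescues at roughly 5–10 mM. The likely reason, though unproven, is that yeast's strongly negative membrane keeps such channels closed most of the time. They give only a small advantage, which shows up when the host can almost grow by itself.

Spend your fortnight finding that point.

1. Make the galactose medium from the same base the class will use, and buffer it to pH 6.0 without potassium salts or KOH. Ammonium and contaminating potassium affect the threshold, so keep to one batch.
2. Add KCl to give 0, 1, 2, 5, 7.5, 10, 15, 20, 30 and 100 mM.
3. Raise the standard form and empty plasmid cultures in 100 mM KCl. Wash them thoroughly, then start replicate wells at OD 0.05.
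4. Collect readings for four to five days at room temperature. Move to 30°C only after showing that rescue survives there.
5. Subtract the blank, plot ln(OD) against time, and take the slope. At every concentration, subtract the empty plasmid's slope from the channel's.
6. Adopt the concentration with the greatest repeatable difference at which the empty plasmid barely grows. This should be just below its threshold. If both strains stall but thrive at 100 mM, add potassium. If both grow, reduce it.
7. Have students test the second form beside both controls at that concentration and at 100 mM, where all three should grow alike.

Ordinary yeast cannot vouch for your medium, since it grows on traces of potassium. Also, hERG rescue has a mixed record across labs and may not carry over to the fly protein, so repeat the separation yourself before putting it on the timetable.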